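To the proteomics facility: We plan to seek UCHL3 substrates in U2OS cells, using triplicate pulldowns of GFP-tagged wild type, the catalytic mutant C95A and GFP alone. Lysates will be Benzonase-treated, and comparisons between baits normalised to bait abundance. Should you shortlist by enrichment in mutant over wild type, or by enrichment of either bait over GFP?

Unequal expression is the usual concern, but your normalisation allows for that. What matters more is that the first option makes one expected behaviour compulsory, and such rules systematically remove the real cases that behave differently. Geneticists meet this when shortlisting by splicing prediction scores: harmful changes at branchpoints, sites needed for intron removal, can score zero for unknown reasons and never get assayed.

Your score would be preference for the mutant, so substrates favouring active enzyme would be written off. UCHL3 has such a partner. Ku80, a substrate in vitro, comes down with wild type but not detectably with C95A, probably because free ubiquitin occupies the mutant's active site.

Please take the second option. We will treat wild type versus GFP as a discovery comparison of its own, at twofold enrichment and a 5% false discovery rate, and add the hits from C95A versus GFP. Keep proteins consistently found only with wild type as candidate substrates.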